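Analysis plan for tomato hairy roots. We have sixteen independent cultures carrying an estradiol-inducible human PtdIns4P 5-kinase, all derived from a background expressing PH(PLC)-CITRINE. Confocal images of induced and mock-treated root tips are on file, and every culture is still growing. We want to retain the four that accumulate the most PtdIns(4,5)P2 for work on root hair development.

We will rank all sixteen cultures by direct lipid measurement, whatever their images show. In Arabidopsis roots, PH(PLC) can stay cytosolic despite a massive PtdIns(4,5)P2 rise, so selecting for recruitment could discard our strongest cultures. Whether tomato behaves similarly needs checking against the lipid results.

We will label induced and mock samples, including kinase-free controls, with ³²P in triplicate, separate lipids by thin-layer chromatography, and calculate induced/mock changes in PtdInsP2's share of labeled phospholipid and in PtdInsP2/PtdInsP. Both must reproducibly exceed the control response. Loss of a PtdIns4P sensor from the plasma membrane will provide supporting evidence.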